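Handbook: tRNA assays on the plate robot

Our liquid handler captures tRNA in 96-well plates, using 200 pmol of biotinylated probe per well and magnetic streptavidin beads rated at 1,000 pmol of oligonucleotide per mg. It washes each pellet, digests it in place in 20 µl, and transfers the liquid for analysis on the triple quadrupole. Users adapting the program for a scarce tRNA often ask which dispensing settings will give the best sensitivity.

1. Dispense 0.25 mg of beads per well, from 1.25 × probe amount ÷ capacity. This covers the probe with a modest margin.
2. Do not raise that setting for scarce targets. Product must also get out of the pellet, and twice the beads in this volume can forfeit most of it.
3. Load more RNA when peaks are weak, because that supplies more target without enlarging the pellet.
4. Compare triplicate wells at 0.125, 0.25, and 0.5 mg using pooled RNA, since the penalty is not established for every bead. Save the lowest setting that gives nearly full signal.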